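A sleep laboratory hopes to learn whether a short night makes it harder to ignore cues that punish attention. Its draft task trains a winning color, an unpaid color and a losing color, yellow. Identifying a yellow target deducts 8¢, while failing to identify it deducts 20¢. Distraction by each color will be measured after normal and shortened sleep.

**1. Does yellow punish attention?**
No. Correct payoff minus missed payoff is +12¢, which rewards attention.

**2. What payoffs would?**
All failures, including timeouts, score zero for every color. Identifying yellow deducts 8¢ four times in five and otherwise adds 8¢. The winning color gets the opposite odds. Responding mostly survives this arrangement.

**3. What else must precede the sleep comparison?**
Match learning opportunities by drawing each target from the colors with the lowest correct tally. Afterward, ask why earnings changed. Yellow capture concentrated among people who cite color would suggest purposeful withholding.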